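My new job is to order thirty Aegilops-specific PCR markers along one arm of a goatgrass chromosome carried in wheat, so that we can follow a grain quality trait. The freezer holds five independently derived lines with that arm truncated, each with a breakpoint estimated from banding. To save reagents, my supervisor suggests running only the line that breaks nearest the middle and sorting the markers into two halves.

I should run all five lines and check that their losses nest before trusting any breakpoint. A shortened chromosome doesn't prove that the missing DNA left the genome, and PCR would score a surviving distal piece as proximal. Wheat's 1AL6 retains distal markers, which comparison with 1AL3 exposes. I'll include several known distal markers spread along the arm and sort the lines by retained length. Any line that reproducibly amplifies several markers missing from lines with longer arms loses its place as a boundary. I'll assign bins from the remainder.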